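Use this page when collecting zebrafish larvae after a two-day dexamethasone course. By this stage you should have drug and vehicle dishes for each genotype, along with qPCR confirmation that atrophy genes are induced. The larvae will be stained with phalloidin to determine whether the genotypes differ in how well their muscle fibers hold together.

1. Before fixing, give awake larvae 1 hour at 39 °C. Weakened fibers can otherwise look normal, probably because resting fish barely strain them.
2. Heat vehicle groups too, and reserve unheated siblings, to distinguish drug effects from heat effects.
3. Confirm similar swimming across genotypes, because inactivity can mimic protection.
4. Add tricaine only afterward, since it stops swimming. Fix promptly and count detached fibers blind.
5. Treat the timing as provisional, because evidence is limited. Adjust it until treated wild types show mild damage and vehicle controls almost none.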